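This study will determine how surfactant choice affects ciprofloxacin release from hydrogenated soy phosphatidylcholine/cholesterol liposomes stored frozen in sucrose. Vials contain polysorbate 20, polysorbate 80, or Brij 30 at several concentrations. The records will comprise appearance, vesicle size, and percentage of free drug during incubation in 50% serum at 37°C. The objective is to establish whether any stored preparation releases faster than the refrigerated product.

Physical integrity will be assessed first, because sucrose does not guarantee it. Polysorbate 80 is expected to cause agglomeration, unlike polysorbate 20 and Brij 30. Vials showing deposits or rising turbidity between thawing and thirty minutes will be reported as failures.

The rest will be assayed promptly beside unfrozen and surfactant-free frozen controls. Ranking by total free drug would reward leakage that preceded incubation, so two endpoints will be reported:

1. The burst, B, is R0, the percentage free at time zero after thawing.
2. Release of encapsulated drug is 100 × (R30 − R0)/(100 − R0), with R30 the percentage free at thirty minutes.

Only the second endpoint can support a claim of faster release. We anticipate roughly half the unfrozen value, somewhat more with Brij 30, because freezing crystallizes the entrapped drug.

Curves matching B + (1 − B/100) × F(t), where F(t) is the frozen control's percentage release, will be classed as burst-only effects. Prior evidence is sparse, so conclusions will rest on our own replicated controls.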